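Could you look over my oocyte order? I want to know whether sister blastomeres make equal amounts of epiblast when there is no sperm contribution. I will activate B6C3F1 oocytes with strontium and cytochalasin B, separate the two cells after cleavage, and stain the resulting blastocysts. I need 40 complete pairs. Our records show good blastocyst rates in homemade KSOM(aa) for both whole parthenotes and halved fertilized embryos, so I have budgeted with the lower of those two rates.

Hold the order, because neither rate predicts your yield. KSOM(aa) can support both of those groups and still largely fail with split parthenotes. Nearly all pairs may survive separation, so you would get no early warning. Choose the medium first and the sample size afterward.

1. Buy SAGE 1-Step, a single-step human IVF medium, and at least one alternative from G-TL, Global, CSC or GM501. None is an established winner.
2. Allocate about 25 split parthenotes to each medium from shared activation batches. Include intact parthenotes and, ideally, split fertilized embryos.
3. Split within five hours of first cleavage. Put each blastomere in 75 µL in a round-bottomed 96-well plate. Culture for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.
4. Report pairs giving two, one or no blastocysts in each medium. If only split parthenotes fail, try another medium before blaming your technique.
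5. Collect 40/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, q is the fraction of pairs giving two blastocysts, and r is pair recovery through imaging. Use a lower confidence bound for q. If you assumed 0.8, 0.95, 0.5 and 0.85, respectively, you would need 124 oocytes.
6. Count epiblast with NANOG, primitive endoderm with SOX17 and trophectoderm with CDX2. For each lineage, divide the higher sister's count by the lower. Report zeros separately and compare the ratios with random binomial partitioning, since small counts inflate them.

Expect ratios around two for epiblast and near one for trophectoderm. Imbalance alone does not indicate poor culture.

The evidence for this failure is limited to one laboratory, and its cause is unknown. Adding your own KSOM(aa) to the pilot will show whether it affects you.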